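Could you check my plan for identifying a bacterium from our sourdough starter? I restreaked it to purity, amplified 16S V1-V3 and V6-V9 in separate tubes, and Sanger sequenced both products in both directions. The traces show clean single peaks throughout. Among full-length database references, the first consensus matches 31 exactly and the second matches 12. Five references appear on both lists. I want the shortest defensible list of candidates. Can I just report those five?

Yes, report the five shared references.

Combining regions can lengthen a candidate list when a mixture model reconstructs a community from read counts. That model expects each reference to contribute equally to every region it amplifies, so it may explain PCR bias or erroneous reads by bringing in extra references. In that setting, you would reconstruct each region alone as well as jointly and compare the ambiguity.

You have one purified organism and one clean consensus per region. Nothing is being fitted to counts, and a stronger PCR in one tube cannot add a candidate. Your list is a true intersection, which can never be longer than either starting list, so there are no extra runs to compare.

Confirm that you trimmed the primers and poor-quality ends before searching. Then give the five accessions, their species names and the database version. If they carry different species names, say that these regions do not separate them. Describe them as matches over the sequenced bases, since your own strain may be absent from the database.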